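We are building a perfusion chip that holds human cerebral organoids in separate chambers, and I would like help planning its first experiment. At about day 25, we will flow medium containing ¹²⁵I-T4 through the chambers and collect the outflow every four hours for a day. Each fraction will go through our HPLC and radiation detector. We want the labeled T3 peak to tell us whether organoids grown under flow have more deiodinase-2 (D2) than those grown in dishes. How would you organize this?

Outflow contains only what tissue releases, and young cerebral organoids can have active D2 while releasing no detectable labeled T3 for a whole day. This is known for day-20 organoids made from male iPSCs by one protocol. Your age and culture system differ, so check the outflow against sonicates before trusting it, and base the comparison on the sonicates.

1. Harvest chip and dish organoids at the same age. Activity can almost triple in five days, which could pass for an effect of flow.
2. Purify outer-ring-labeled ¹²⁵I-T4 on LH-20 on the assay day.
3. Wash the tissue in cold PBS, sonicate it on ice in 0.1 M PBS containing 1 mM EDTA and 0.25 M sucrose, and measure protein.
4. Prepare reactions and tissue-free blanks with 0.5 µM T4 and 10 nM unlabeled T3. The T3 is meant to compete for deiodinase-3. The mixture works, although that addition has no demonstrated benefit.
5. As a starting point, try 50–100 µg protein, 20 mM dithiothreitol and 100,000 cpm tracer in 200 µL, at 37°C for 1–3 hours.
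6. Try stopping with two volumes of cold methanol. Centrifuge, dilute the supernatant with 20 mM ammonium acetate, and inject it into your HPLC.
7. In this pilot, confirm linear product formation, less than 20% T4 consumption, and similar amounts of labeled T3 and iodide. Expect around 1% conversion or less. Should T3 barely clear the blank, repeat the pilot at 1–2 nM T4, near the Km of D2.
8. Calculate activity as 2 × blank-subtracted fraction of counts in T3 × total pmol T4 ÷ (mg protein × hours). The doubling accounts for label that leaves as iodide.

Compare chip and dish sonicates at one T4 concentration, and report any difference as a change in D2 capacity, without claiming it as T3 production in the living tissue.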